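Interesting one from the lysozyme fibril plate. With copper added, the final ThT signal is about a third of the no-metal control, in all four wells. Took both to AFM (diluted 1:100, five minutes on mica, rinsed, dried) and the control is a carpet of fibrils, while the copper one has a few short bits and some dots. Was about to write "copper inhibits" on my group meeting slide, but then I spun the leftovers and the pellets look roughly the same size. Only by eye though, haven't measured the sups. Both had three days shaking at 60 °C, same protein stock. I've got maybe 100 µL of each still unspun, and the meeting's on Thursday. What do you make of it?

I'd hold off on "copper inhibits". Similar pellets suggest plenty of aggregation in both, and my bet is that copper makes clumped fibrils that get missed in the dilution or rinsed off the mica. Copper can also quench ThT, so both readouts could mislead. Alternatively, it may be producing amorphous aggregates. True inhibition remains possible, as pellet size is a poor guide to mass.

Before Thursday, I'd do these in order:

1. Spin 30 µL of each at top bench speed for 30 minutes, and compare supernatants with totals by A280 after dilution, using matched blanks. Much more soluble protein with copper supports inhibition. Avoid BCA, since copper can interfere.
2. Add the same copper concentration to finished control fibrils and read ThT immediately, alongside a buffer addition. A prompt fall to a third would account for your result.
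3. Resuspend a little of each and view 5 µL, undiluted and unwashed, under a coverslip by phase contrast or differential interference contrast. This shows large clumps that the mica may have missed, though not whether they are amyloid. Then sonicate another aliquot briefly, and deposit at 1:10 on mica for 20 minutes. Find clumps with the optical camera and scan their edges for fibrils.

If that is inconclusive, negative-stain TEM or FTIR of the pellets should help separate amyloid from amorphous material. For now, the slide can say "Copper lowers ThT signal and fibril coverage on mica, but both samples contain pelletable material."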